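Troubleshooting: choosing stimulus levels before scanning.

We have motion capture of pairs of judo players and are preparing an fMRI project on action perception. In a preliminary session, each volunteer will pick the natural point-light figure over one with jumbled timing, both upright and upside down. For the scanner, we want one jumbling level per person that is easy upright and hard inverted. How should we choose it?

That level depends on a gap between the two thresholds, so check your scrambling first. Shifting whole limbs in time leaves the thresholds about equal, probably because a figure with intact limbs still looks human. Desynchronizing the joints inside each limb roughly halves the upright threshold and opens the gap.

Show three randomly chosen three-joint limbs and no head in both alternatives, using independently selected segments of duration S, about 1.5 seconds. For scrambling strength k, draw three offsets uniformly between −kS/2 and +kS/2. Give each limb's joints those same three offsets, reshuffled for every limb, and plot each joint at time t plus its offset. Display half the trajectories at once, with asynchronous dot lifetimes of about 120 milliseconds. Flip both alternatives on inverted trials.

Staircase k separately for each orientation, fit 75 percent correct thresholds, and choose a scanning level between them. Before booking the scanner, pilot a control with one offset per whole limb, since the evidence comes from few observers. Expect inverted-to-upright ratios near one for that control and near two for your stimulus.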